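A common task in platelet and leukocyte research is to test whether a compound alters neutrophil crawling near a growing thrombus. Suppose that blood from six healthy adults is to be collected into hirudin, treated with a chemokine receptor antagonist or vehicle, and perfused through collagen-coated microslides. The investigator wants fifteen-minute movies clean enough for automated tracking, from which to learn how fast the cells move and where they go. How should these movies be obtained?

Migration tracks arise when platelets build thrombi on the collagen and neutrophils attach and begin crawling around them. While whole blood flows at low shear, healthy cells head preferentially upstream and usually stay near the thrombi. They are probably climbing plumes of attractant carried downstream by the flow.

The obvious ways to obtain a cleaner movie disrupt this behavior. After ten minutes of perfusion, either washing out the blood at 200 s⁻¹ or halting the pump slows the cells and eliminates their upstream bias. The vehicle control would then already look inhibited, leaving no upstream preference for the antagonist to reduce.

Prepare the slides with fibrillar type I collagen at 0.2 mg/mL for 90 minutes at 37 °C. Collect blood into hirudin at 525 ATU/mL, and obtain contrast by adding fluorescent dyes directly to it. Perfuse treated and control blood at a wall shear rate of 100 s⁻¹, continuing throughout the movie. The rate matters: at 200 s⁻¹ cells still move upstream, but fewer donors show clear thrombus-directed movement, while at 300 s⁻¹ most cells move downstream.

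Extract speed, angle to the flow and distance to the nearest thrombus. Judge the distances against random tracks matched for length and speed. Clear proximity should appear in the vehicle channels of most donors, although not necessarily all six.

Any buffer or plasma wash needs a preliminary check with a few healthy donors. Run two channels from each at one shear rate and verify the upstream bias. At ten minutes, supply one with wash fluid and the other with more whole blood, then compare speed and direction at the same time points. Retain blood if only the washed cells decline. Suspect time or the switch if both decline. Accept the wash for that window if neither does.

Unless a wash passes this check, film both antagonist and vehicle in whole blood flowing at 100 s⁻¹.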